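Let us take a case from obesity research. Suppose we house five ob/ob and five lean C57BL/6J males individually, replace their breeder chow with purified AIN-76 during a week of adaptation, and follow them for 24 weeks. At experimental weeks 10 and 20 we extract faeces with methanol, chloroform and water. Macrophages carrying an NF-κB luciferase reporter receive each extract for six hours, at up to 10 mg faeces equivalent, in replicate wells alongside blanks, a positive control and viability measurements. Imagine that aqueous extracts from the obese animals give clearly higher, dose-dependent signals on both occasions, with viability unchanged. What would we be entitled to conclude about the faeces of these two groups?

The extraction is the first thing I would examine. Methanol, chloroform and water partitioning was developed for recovering lipids from animal tissue, and it relies on a fairly predictable water content. Faeces are more variable, and much of their mass is bacteria and undigested food. However, the water in a small sample is usually minor beside the solvent added, so the phases should separate similarly in both groups. Moisture matters more for dosing by wet weight: as a rough illustration, 50% versus 60% water changes the solids delivered by a quarter. That could explain a marginal difference, but hardly a clear separation of dose-response curves, and dry weights would settle it.

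The bacterial content also means that the aqueous phase cannot be assumed to hold only small metabolites. It may carry lipopolysaccharide, peptidoglycan fragments and other microbial products to which macrophages respond strongly. These would be real faecal constituents, so they affect the explanation of the activity without making it an artefact. Your blanks cover contamination from the reagents.

Could the faeces still be adjusting to the loss of breeder chow? Gut contents turn over within about a day, and most of the microbial response to a new diet takes days to a few weeks. A transitional effect would have to differ between genotypes and persist at both ten and twenty weeks, which is unlikely.

You would therefore be entitled to conclude that, on this diet, faeces from the ob/ob males contain more water-extractable NF-κB-stimulating activity per unit mass than those from the lean males, at both times and without detectable toxicity. The result would not identify the molecules, show that the intestine is inflamed, or separate obesity itself from leptin deficiency, greater food intake and altered microbiota. Polymyxin B treatment or TLR4 blockade would be a sensible first step towards identifying the active material.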